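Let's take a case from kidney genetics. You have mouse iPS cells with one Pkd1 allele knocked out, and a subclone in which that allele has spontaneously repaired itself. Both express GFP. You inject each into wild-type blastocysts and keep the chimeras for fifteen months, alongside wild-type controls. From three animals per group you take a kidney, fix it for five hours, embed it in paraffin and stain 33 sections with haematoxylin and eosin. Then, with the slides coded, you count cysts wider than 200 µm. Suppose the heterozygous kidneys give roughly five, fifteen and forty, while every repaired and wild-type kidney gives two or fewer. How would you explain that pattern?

My first thought is that losing one Pkd1 allele usually leaves a tubule looking normal. A cyst starts when a cell loses the remaining copy, or its polycystin-1 falls below a threshold, and its descendants expand. A heterozygous cell needs one such hit, whereas a repaired or wild-type cell needs two. Fifteen months gives rare events time to become visible.

Could the repaired kidneys be clean simply because that subclone contributed little to them? Subclones do differ in developmental potential, so I take this seriously. To explain an average of twenty cysts against two or fewer, though, its renal contribution would need to be roughly tenfold lower, and consistently so. Nothing here suggests that, and GFP lets me check. I would use an anti-GFP antibody on adjacent sections, since paraffin processing largely destroys the native fluorescence.

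I also wonder about counting the same cyst repeatedly. A 200 µm cavity can span dozens of thin sections, so forty profiles could represent far fewer cysts. That could exaggerate both the difference and the spread, and I would match profiles between neighbouring sections. Still, it would not readily explain why all three heterozygous kidneys exceed all six others under the same coded sampling.

I read the pattern as Pkd1 heterozygosity causing late, focal cysts, most likely through somatic second hits, with repair returning the frequency to the background of an ageing mouse. The range from five to forty is unsurprising, because each chimera has a different share of mutant tubule cells and the hits occur by chance. I would expect the excess cysts to have GFP-positive linings and their number to rise roughly with renal chimerism. The counts support rescue by the repair, although proving second hits would require genotyping the cyst lining.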